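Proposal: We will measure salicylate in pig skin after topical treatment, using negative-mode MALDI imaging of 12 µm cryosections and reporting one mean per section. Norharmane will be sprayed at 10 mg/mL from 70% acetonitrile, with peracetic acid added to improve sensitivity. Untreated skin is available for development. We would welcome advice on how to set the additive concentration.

Review: Most readers will worry that spraying smears the analyte, but slight movement within a section hardly affects its mean. I would attend to the open choice of how strong to make a helpful treatment. Returns often rise and then reverse as unwanted processes catch up. When a nanobody is prepared for attachment to liposomes, for instance, reduction frees the intended sulfur, but harsher reduction probably opens an internal bond too, leaving less correctly anchored protein.

Here too much oxidant could cost sensitivity, and a coarse search could suggest that no amount works. On liver, kidney and tumor, the benefit is confined to around 5 mM, with little at 1 mM and a net loss by 10 mM. Crystals are finest and most uniform at the best concentration, which probably contributes. I suspect that skin is similar, but that needs checking.

Please add a screen of plain matrix against 2, 3.5, 5 and 7 mM, sprayed over triplicate dried droplets of 1 mM salicylate on untreated skin. Examine crystals on the skin itself, since they form differently on glass. Adopt a level that coats evenly and raises m/z 137.02 by more than the scatter, taking the lower if two tie.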